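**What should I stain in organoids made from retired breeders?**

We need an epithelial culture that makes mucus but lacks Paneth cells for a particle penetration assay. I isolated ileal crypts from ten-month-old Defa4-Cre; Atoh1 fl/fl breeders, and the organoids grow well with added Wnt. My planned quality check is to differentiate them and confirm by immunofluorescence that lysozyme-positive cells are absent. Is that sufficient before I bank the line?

**Best answer**

A culture with no goblet cells would also pass that check. Although the driver nominally targets Paneth cells, aged mice of this cross can lose goblet and enteroendocrine cells across the small intestine. If that reflects Atoh1 deletion in stem cells, which remains untested, your organoids would inherit the defect and be unsuitable for a mucus assay.

Stain any saved donor ileum for MUC2, chromogranin A, DCLK1, and lysozyme, and compare counts per crypt-villus unit with age-matched controls. Donor colon should be spared and provides a positive control for the first three. Do not take surviving tuft cells as proof of specificity, since ileal tuft cells can arise without Atoh1.

Next, run the same panel on mutant and control organoids differentiated side by side. If goblet cells are missing only from the mutants, start again with validated donors aged 6–10 weeks.

The evidence for the age effect is thin and comes from mice overexpressing TNF. It does not establish what happens in culture, so repeat the staining at the passage you use.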